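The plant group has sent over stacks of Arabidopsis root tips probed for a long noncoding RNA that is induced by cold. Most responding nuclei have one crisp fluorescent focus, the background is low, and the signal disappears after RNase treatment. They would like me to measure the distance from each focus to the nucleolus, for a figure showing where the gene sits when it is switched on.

The RNase control tells me the focus is RNA, but it could be a deposit well away from the gene. Evidence for such displacement is narrow, so these roots need their own check. I'll ask for tyramide detection of the RNA, followed by denaturation and DNA FISH in a second colour. Then I'll measure from each focus to the nearest locus in 3D, against a cutoff set by our resolution. Only consistent proximity would let the focus identify the active copy. Meanwhile, the legend must say that we measured RNA position and that gene position is undetermined.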